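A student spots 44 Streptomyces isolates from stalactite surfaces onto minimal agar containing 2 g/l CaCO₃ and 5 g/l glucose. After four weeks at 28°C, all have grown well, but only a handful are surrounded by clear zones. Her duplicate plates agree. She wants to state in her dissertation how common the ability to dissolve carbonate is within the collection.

**1. Can she conclude that the ability is rare?**

She cannot. Glucose can suppress clearing on minimal medium, potentially masking most dissolvers despite healthy growth and matching duplicates.

**2. What should she do next?**

She should retest every isolate on her agar with and without glucose, keeping the incubation unchanged and including uninoculated controls. The fraction clearing at least one medium is her lower bound.

**3. Does glucose always hinder clearing?**

No, it helps on dilute nutrient agar, and some strains may need it. Evidence across caves is lacking, so she should count which isolates clear only with sugar and which only without.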